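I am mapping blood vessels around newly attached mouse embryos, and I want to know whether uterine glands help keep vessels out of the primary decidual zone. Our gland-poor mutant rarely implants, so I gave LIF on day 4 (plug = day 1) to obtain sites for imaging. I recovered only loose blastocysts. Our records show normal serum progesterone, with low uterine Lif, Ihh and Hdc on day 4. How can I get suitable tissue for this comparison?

Low Ihh and Hdc suggest that the uterus responds weakly to progesterone. It may become receptive late, in which case your LIF arrived before the tissue could use it. Incomplete priming could also distort the vessel pattern you want to study.

1. Find the receptive day first. Measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against day 4 controls. Look for the first three to rise, and Ltf to fall, to control levels. Serum progesterone cannot tell you this. If the targets never recover, or the receptor is absent, later dosing is unlikely to yield tissue.

2. Dose on the day that matches best. For a one-day lag, give 50 µg LIF intraperitoneally at 09:00 on day 5, then inject blue dye and collect on day 6. This schedule rests on one mutant line, so let your profile decide.

3. Collect vehicle-treated mutants alongside, since some may implant unaided, and verify sites by COX2 staining around embryos. Repeat a day 4 group if you can spare the protein.

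4. Match your imaging samples by time since attachment, pairing day 7 rescued mutants with day 6 controls. Measure Bmp2 and Wnt4 too. Late rescue can yield plenty of sites with weak decidualization and vessels inside the primary decidual zone, so you cannot yet blame such vessels on missing glands.

5. Test longer priming by inducing diapause in both genotypes. Ovariectomize on the morning of day 4, and give 2 mg progesterone subcutaneously daily from day 5 until collection. On day 9, give 25 ng estradiol subcutaneously and 50 µg LIF. Check attachment on day 10, then examine vessels and decidual markers on days 11 and 13.

If the zone is now avascular, inadequate priming probably explained any invasion. If vessels still enter it, a role for the glands or the deleted gene remains possible.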